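How many kinds of molecule are in one band? Researchers studying how DNA copying restarts after damage use enzymes to cut away unwanted molecules, then measure the full-length survivors. For unexplained reasons, some molecules that never needed to restart survive too. Being equally long, they join the same band on a gel, and restart seems commoner than it is.

Whenever a measurement sorts by just one property, everything sharing that property goes into the same total.

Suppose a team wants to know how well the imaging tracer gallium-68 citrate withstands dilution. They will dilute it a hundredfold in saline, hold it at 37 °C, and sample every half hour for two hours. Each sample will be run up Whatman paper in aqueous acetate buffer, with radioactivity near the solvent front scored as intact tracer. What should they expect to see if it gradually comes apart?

The leading spot is their band of survivors, and it reports survival faithfully only if released gallium stays out of it. Under these conditions, free gallium can divide in two. One portion moves about 20% of the way up, and the other about 95%, just as the tracer does. The team may therefore see a shallower decline than the real one, and credit the tracer with too much stability. Accounts from different laboratories are mixed, and the size of the error is unknown.

The DNA researchers resolve their band with a second kind of gel, but here replacing the first separation should do. The team should use iTLC-SG, a glass-fibre strip carrying silica gel, with 0.1 M sodium acetate and 0.1 M acetic acid. Free gallium then moves about 10% of the way and tracer about 90%. Before the time course, they should run citrate-free gallium on both materials, to see whether their paper splits it and to confirm that iTLC-SG keeps it out of the tracer's zone.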